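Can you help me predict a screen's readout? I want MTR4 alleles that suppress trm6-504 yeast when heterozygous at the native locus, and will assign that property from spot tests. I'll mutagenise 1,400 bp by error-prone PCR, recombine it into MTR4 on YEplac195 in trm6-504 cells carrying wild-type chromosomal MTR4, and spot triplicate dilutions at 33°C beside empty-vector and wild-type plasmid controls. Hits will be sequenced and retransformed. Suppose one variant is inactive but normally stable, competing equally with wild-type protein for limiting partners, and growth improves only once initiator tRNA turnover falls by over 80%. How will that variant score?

With equal competition for limiting partners, the fraction of active complexes equals the wild-type share of Mtr4. In a native-locus heterozygote that is about half, so turnover falls by roughly 50% at most, short of your threshold. Exceeding 80% requires more than four mutant molecules per wild-type molecule.

Could your plasmid supply that excess? YEplac195 is a 2µ vector, typically present at tens of copies per cell, against one chromosomal MTR4. Even a tenfold protein excess leaves only about 9% of complexes active, cutting turnover by roughly 90%. The hypomodified initiator tRNA would be stabilised and growth would improve.

Your controls won't expose this dosage dependence, since neither supplies an inactive competitor, and retransformation simply recreates the excess. To assign heterozygous suppression, you need to replace one MTR4 copy in a trm6-504/trm6-504 diploid and repeat the spots.

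The variant should score as a reproducible suppressor at 33°C, but it will be a false positive for your purpose, because it would not suppress when heterozygous at the native locus.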